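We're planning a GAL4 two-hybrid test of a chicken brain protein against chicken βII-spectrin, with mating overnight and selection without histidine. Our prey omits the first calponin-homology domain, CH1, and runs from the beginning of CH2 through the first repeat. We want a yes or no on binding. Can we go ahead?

Add one construct first. You have removed one part and kept its neighbour whole, and what stays can do more harm than a larger removal would. Infected mice, for unknown reasons, can survive worse without one T-cell subset than without both. That is only an analogy, but your intact CH2 could likewise suppress the outcome and give a false no.

In mouse βII-spectrin, losing CH1 can leave an interaction barely visible, while losing the first CH2 helix too makes it strong, probably through unmasking. Your bait may differ, so hedge. Clone the chicken equivalent of mouse 185–411, starting inside CH2, and run both preys on 0–200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM, with empty-bait controls.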